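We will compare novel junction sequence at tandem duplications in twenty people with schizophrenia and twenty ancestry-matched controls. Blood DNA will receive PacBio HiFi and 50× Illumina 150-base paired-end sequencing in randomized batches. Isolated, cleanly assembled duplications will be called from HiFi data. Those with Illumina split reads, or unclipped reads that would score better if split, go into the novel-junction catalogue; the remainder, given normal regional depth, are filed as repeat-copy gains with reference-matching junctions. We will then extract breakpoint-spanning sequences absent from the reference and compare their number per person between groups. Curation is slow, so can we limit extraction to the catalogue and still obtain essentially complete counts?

I can skip the remainder only if a lack of split-read evidence reliably means that a junction matches the reference. At 50×, a junction on one haplotype should be crossed by roughly twenty usefully anchored reads, so chance dropout hardly worries me. A simple join between unique sequences will split those reads, and the rescoring rule rescues cases where the aligner forced them through unclipped.

What about a duplication formed between two similar repeats? Its junction is a hybrid, switching from one copy to the other within a stretch they share. If that stretch exceeds 150 bases, every read can match one reference copy perfectly, although the longer sequence linking variants on either side exists nowhere in the reference. Splitting cannot improve a perfect score. In an imperfect tandem array, even a new junction contained within one read may align to another unit with a mismatch or two, costing less than a split. Exact gains in a perfect array really can have reference-matching junctions, but my filter cannot distinguish these cases.

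I also have to consider long untemplated insertions at the join. These can leave reads clipped or unmapped with no second alignment, so conspicuously novel junctions could fail a strict split-read rule. Normal regional depth rescues none of this, since it shows that reads map nearby without establishing the junction sequence.

Could the losses be harmless? Randomization and ancestry matching protect against spurious group differences, but cannot recover an omitted class or reveal a difference confined to it. I cannot put a number on the loss, but tandem duplications are so concentrated in repeats that I cannot assume it is small. Meanwhile, the clean HiFi assemblies already contain the sequences I need.

The risk of systematic undercounting is too substantial to limit extraction to the catalogue. I will extract junctions automatically from every HiFi duplication, extending through the shared sequence into informative flanks, compare them with the reference, and reserve manual curation for those whose novelty is not explained by ordinary small variants.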